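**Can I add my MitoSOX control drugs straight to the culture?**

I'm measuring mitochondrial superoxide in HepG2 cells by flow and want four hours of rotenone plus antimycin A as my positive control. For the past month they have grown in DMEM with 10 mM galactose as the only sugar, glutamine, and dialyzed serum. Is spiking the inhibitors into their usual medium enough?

**Best answer:** Your medium contains galactose and dialyzed serum, so yes, add them directly. Trouble arises in glycolytic cancer cells fed glucose, where hours of these inhibitors may barely move MitoSOX and a strong response needs simultaneous glucose withdrawal. Your cultures have essentially no glucose to withdraw.

Treat, stain, and run as usual. Results differ among labs, so confirm the shift against vehicle in live cells. Take an earlier sample as well, because galactose-grown cells depend on respiration and may die quickly once it is blocked.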